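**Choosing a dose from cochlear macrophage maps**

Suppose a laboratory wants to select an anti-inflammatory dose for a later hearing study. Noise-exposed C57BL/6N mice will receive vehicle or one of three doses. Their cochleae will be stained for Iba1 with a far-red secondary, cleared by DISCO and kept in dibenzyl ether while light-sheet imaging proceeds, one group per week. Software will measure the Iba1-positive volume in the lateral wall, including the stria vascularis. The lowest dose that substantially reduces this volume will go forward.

The dose can be chosen correctly only if the bright volume represents macrophages in every group. On this schedule that cannot be assumed. Stained cochleae of pigmented mice almost invariably develop nonspecific strial fluorescence after more than one to two weeks in dibenzyl ether, probably from the extended solvent exposure. It is strongest with excitation near 630 and 740 nm and can surpass specific staining.

Software would count this light as Iba1. If treated groups were imaged last, an effective dose could appear useless, and if the vehicle group came last, a useless dose could appear effective. Shuffling the order spreads the error among groups but leaves it in the measurements.

A four-week imaging programme is better served by ethyl cinnamate, in which signal and background can be stable for up to several weeks. Compared with DISCO, it yields somewhat less transparent tissue, but more reliable labelling and a better signal-to-background ratio. The procedure is as follows.

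1. Reserve the imaging sessions, with all dose groups represented in each.
2. Decalcify and immunostain the cochleae, omitting the primary antibody from a parallel set.
3. Dehydrate at room temperature in 20, 40, 60, 80 and 100% ethanol, allowing one hour per bath.
4. Replace the last bath with fresh 100% ethanol and leave overnight.
5. Immerse in ethyl cinnamate for a minimum of one night.
6. Image the parallel set on the first day and at every later session, using constant settings. A rise in its strial fluorescence is nonspecific and must not enter the macrophage volume.

Where maximum transparency is essential, DISCO remains appropriate, provided that batches are staggered and each is imaged within a week of clearing.

For the study described, the laboratory should clear in ethyl cinnamate and confirm a stable control background before it ranks the doses.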